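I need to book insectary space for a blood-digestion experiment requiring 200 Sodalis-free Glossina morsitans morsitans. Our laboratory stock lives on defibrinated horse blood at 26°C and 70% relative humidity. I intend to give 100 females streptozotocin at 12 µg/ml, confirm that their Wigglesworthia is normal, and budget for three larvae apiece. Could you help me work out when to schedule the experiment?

The figure that matters most here is 12 µg/ml. Anywhere from 2.5 to 20 µg/ml, streptozotocin shrinks the ovaries and ends deposition after a single cycle. Your projected 300 larvae would be 100 at most, and the Wigglesworthia check would give no warning because its density stays normal.

Change to 0.5 µg/ml, which lets the mothers keep breeding and gives fertile progeny lacking Sodalis. Supply it in all three weekly meals from emergence, mate the females on day three or four, and carry on treating through their pregnancies.

Keep an untreated cage alongside, and tally larvae per surviving female for a minimum of two cycles. Base your production forecast on those tallies, allowing for deaths and failed emergence, because first larvae alone cannot show continuing fertility.

Hold each cycle's pupae separately, then test the progeny by qPCR and microaerophilic culture against untreated positive controls. Expand cleared cohorts by intercrossing without the drug, screening fortnightly. Book rearing space now, and fix the experiment's date once the second-cycle counts and offspring screens are in.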